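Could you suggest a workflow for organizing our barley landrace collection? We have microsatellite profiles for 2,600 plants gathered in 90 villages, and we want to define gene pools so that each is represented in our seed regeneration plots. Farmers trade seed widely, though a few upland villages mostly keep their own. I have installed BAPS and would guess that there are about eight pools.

Begin by clustering the villages as units, and treat the best log marginal likelihood as your target. Then cluster single plants, keeping the data and model unchanged. Plants could always be arranged exactly as the villages were, so falling short means the search got stuck, however repeatable it looks. A maximum K near eight gives a coarse start that can permanently bury small upland pools. Step it through 100, 300, 500 and onward until the score meets or tops the target and levels off. Where supported, also launch from the village partition. Choose your pools from the highest-scoring run.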